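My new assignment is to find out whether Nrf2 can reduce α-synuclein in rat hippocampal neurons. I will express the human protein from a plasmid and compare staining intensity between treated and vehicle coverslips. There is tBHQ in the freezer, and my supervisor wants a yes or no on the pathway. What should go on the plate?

A negative with tBHQ wouldn't justify a no. In mouse cortical neurons, even with Nrf2 repression relieved by trichostatin A (TSA), 10 µM tBHQ doesn't measurably reduce α-synuclein, while CDDO-TFEA does. Rat hippocampal cells may differ, so I need to check.

I'll borrow the mouse regimen, giving 1 µM TSA for 8 hours and then 250 nM CDDO-TFEA for 24. Using astrocyte-free cultures, I'll confirm that TSA raises Nrf2 mRNA and measure α-synuclein alongside Nrf2 targets, the stress gene Jun and survival. I'll give my answer only after running that arm.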